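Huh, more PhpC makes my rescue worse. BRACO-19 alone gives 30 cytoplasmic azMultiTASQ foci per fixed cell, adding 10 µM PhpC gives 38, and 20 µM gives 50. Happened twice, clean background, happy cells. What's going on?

My best bet is that PhpC is raising your baseline, which could hide a rescue. On its own it can increase cytoplasmic azMultiTASQ foci, at least in some pre-extracted cells.

To check yours, run PhpC at 0, 5, 10 and 20 µM, with and without BRACO-19 added an hour later. Rescue means BRACO-19 gives a smaller rise over the matching PhpC-only baseline than over vehicle. Compare both fold change and added foci across three repeats, since a higher baseline shrinks ratios by itself, and check that crowding isn't capping counts. If PhpC raises counts only in combination, look at ligand displacement or combined stress. Include an RNase control to confirm that the extra signal is RNA.

Why PhpC adds foci is unknown, but I'd consider these causes:

1. More sites become accessible. BRACO-19 and TASQ both bind outer quartets, so loosening G4s could release ligand or protein and let more probe bind. Add BRACO-19 to fixed, untreated cells during staining. A drop shows that competition affects your counts.

2. RNA is gathering into granules, which can happen in healthy-looking cells. Co-stain for G3BP1, and if the extra foci overlap, shorten treatment or score them separately. If you pre-extract, try without, since granules may be preferentially retained.

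3. Large foci are splitting. Check your existing images for smaller spots with flat or falling total intensity, and report intensity if so.

If counts remain ambiguous, test rescue with a 5′ UTR G4 luciferase reporter and its mutant, which avoids probe access altogether.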